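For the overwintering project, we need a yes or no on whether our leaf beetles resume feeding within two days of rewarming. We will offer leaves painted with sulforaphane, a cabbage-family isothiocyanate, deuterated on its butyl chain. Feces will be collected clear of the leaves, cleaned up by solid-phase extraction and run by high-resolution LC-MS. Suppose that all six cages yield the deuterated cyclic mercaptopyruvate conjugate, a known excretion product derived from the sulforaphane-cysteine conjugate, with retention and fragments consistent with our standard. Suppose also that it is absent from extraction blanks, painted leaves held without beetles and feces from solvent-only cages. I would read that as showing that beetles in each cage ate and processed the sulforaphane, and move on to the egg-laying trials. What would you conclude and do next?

What I will write down is six cages out of six with a labelled conjugate in their feces. For that to happen, painted sulforaphane has to meet a thiol, be converted through the cysteine conjugate to the cyclic product, and reach the collected droppings. Could that occur without anyone eating?

The beetles might be voiding material stored from meals before winter. But those meals carried no deuterium, and label on the butyl chain should not readily exchange onto other molecules. An unrelated compound of similar mass is also a poor explanation, since it would have to match the standard's retention and fragments while being missing from solvent-only feces. The clean extraction blanks count against contamination at the bench.

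Could the leaf do the chemistry? Isothiocyanates react spontaneously with glutathione and cysteine, so a simple adduct would leave me uneasy. This product, as I understand the pathway, also needs the cysteine's amino group removed, normally by an enzyme, and painted leaves without beetles do not contain it. Chewed leaves might behave differently, but chewing is the behaviour I am trying to detect. Gut microbes could do some of the processing, though that too requires swallowing.

That leaves contact. A beetle could absorb a little through its feet, groom it off, or track it onto droppings. I cannot strictly exclude this, but the feces are collected away from the leaves, so incidental traces would have to be transferred and converted in detectable amounts in every cage. Eating the offered food is much the more plausible route.

Am I asking the result to say too much? One feeding beetle could make a cage positive, and the signal does not measure meal size. My claim, though, is only a yes or no for each cage, and feces collected within the two days date the intake to that window.

I am confident enough to call it yes. Beetles in each cage ate and processed the sulforaphane, and I will move on to the egg-laying trials.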